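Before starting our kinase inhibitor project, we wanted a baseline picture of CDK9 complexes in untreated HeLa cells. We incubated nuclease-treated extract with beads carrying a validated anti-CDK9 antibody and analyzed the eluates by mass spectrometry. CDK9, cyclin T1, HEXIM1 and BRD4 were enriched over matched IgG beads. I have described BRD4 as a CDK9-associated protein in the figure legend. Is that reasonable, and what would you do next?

Yes, keep that description. The assignment becomes doubtful when the bait is an immobilized kinase inhibitor, such as VI16743. Those beads can enrich BRD2, BRD3 and BRD4 together, making them putative direct binders even with CDK9 present.

Your bait is an antibody, so there is no immobilized inhibitor for a bromodomain to bind. BRD4's established interaction with CDK9-cyclin T explains its recovery well. Score it against IgG as usual, and confirm the association by immunoprecipitating BRD4 and blotting for CDK9 and cyclin T1.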